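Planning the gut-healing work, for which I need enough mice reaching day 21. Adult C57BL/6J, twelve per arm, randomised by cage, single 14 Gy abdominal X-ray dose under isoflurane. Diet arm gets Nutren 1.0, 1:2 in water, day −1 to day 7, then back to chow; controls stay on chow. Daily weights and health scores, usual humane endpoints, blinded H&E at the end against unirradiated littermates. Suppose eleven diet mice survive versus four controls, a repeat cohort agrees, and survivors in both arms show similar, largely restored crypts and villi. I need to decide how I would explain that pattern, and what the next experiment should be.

The obvious reading is that the liquid diet carries mice through the acute injury, raising survival from about 33% to 92%, after which the gut repairs itself. Easier intake of water and calories while the mucosa is depleted would explain this.

A cage effect could mimic the benefit, but is unlikely to produce so large a gap twice with randomised allocation. The matching histology needs more care, because day 21 samples only mice that healed well enough to live. It cannot show whether the diet spared crypts, sped regeneration or simply bought time.

Next I will collect mice assigned in advance to about day 3.5, before most losses, and day 5, with several cages per arm. I will count regenerating crypts and measure proliferation, villus length, intake and hydration. Equal crypt recovery with better hydration and weight would favour supportive care, while more or larger crypts would indicate a mucosal effect too.

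The survival benefit holds whichever mechanism emerges, so I can use the diet and expect roughly eleven of twelve mice to reach day 21.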